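When does a negative result fail to mean absence? In yeast two-hybrid assays, protein binding is reported by growth. A real interaction can be missed, probably because one partner is degraded too quickly to build up and give a signal.

In plant surveys, sequencing detects viral fragments cut by the host's defences. Infected plants can yield almost none, possibly because those defences are subdued. Both readouts carry a condition beyond the property sought.

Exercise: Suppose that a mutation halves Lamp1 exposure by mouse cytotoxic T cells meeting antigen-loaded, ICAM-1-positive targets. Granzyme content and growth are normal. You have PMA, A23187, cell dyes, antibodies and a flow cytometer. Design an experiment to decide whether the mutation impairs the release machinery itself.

Solution: Look for the added condition, since failing it makes a real capacity invisible. Here the capacity is release, and target contact takes the place of protein stability or host defence. Simply adding drugs to the coculture could make an adhesion mutant look like an exocytosis mutant.

It is a particular fact of these cells that PMA and ionophore can bypass the receptor yet leave robust secretion dependent on integrins, even with strong CD69. Labs do not all agree, so build in a check.

Use no stimulus, drugs (10 ng/mL PMA, 1 µM A23187), targets and both, with 10 µg/mL anti-LFA-1 or isotype. Read Lamp1 at 90 minutes. A reduced drugs-only response suggests faulty secretion, if controls clearly exceed background. Selective loss of the increment from targets suggests faulty contact. Count two-colour conjugates as a fraction of all T cells, and establish that contact is intact before blaming release.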